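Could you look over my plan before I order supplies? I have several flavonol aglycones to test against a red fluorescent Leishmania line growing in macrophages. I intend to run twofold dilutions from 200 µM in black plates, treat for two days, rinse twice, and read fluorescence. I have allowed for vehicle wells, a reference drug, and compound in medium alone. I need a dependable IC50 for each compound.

Add chamber slides and Diff-Quik to your order, because your IC50s should come from counting parasites. Across much of that range, macrophages exposed to these compounds can glow in the red channel even after rinsing, so an active compound looks weak. Compound in medium cannot reveal what cells retain.

First check that untreated infections hold their signal through your endpoint. Then infect and dose slides alongside the plates. Fix, stain, and examine 200–500 macrophages per culture with the oil objective. Each culture's index is the percentage infected times the average number of amastigotes per infected cell. Fit a nonlinear dose response to 100 × (1 − treated index/vehicle index).

On the plates, give uninfected macrophages every concentration and rinse them identically. Wherever they brighten beyond vehicle scatter, or infected wells brighten with dose, set fluorescence aside. Subtracting these matched wells might help, but that is unproven, so verify it against counts.

Your reference drug should agree between readouts, although that cannot clear the flavonols. Finally, measure host toxicity over the same two days and report CC50/IC50.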